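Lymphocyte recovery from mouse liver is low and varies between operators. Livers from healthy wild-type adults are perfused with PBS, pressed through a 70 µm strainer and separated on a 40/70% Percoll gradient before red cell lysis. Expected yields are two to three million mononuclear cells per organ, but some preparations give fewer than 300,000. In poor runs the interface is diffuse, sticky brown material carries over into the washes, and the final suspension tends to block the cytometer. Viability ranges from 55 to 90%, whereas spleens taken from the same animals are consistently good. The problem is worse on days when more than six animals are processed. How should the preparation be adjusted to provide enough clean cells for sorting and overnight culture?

The likeliest problem is overloading of the gradient with hepatocyte debris and DNA, made worse when livers wait on busy days. I would add a slow clearing spin and switch to a single Percoll layer, which removes the operator-dependent layering and interface collection.

1. Perfuse with about 10 mL cold PBS until the liver blanches, and remove the gallbladder intact. Work in batches of four, keeping tissue in cold RPMI with 2 to 5% serum and dissociating within 30 minutes.

2. Mince and press gently through the strainer, rinsing frequently to 40 mL. Leave fibrous remnants behind.

3. Spin at 50 g for 3 minutes to remove hepatocytes. Keep the supernatant and pellet it at 400 g for 7 minutes. If it is stringy, treat with 50 to 100 µg/mL DNase I for 10 minutes at room temperature without EDTA.

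4. Make isotonic stock from nine parts Percoll and one part 10× PBS, then dilute to 37.5% stock in medium. Share one batch between operators, and resuspend each liver in 15 mL.

5. Spin at 700 g for 20 minutes with the brake off. Keep both Percoll and centrifuge at room temperature. The lymphocytes will now be in the pellet.

6. Aspirate the floating brown layer completely, then the liquid. Transfer the pellet to a fresh tube, since debris on the walls otherwise follows it.

7. Lyse red cells for 1 to 2 minutes, wash, and filter through 40 µm mesh in PBS with 2% serum and 2 mM EDTA.

8. Sort live CD45-positive singlets through a 100 µm nozzle into complete medium.

Initially, split one liver suspension between operators and count live CD45-positive cells in retained and discarded fractions to locate losses. If debris persists, use two Percoll tubes per liver or add CD45 bead enrichment.

For overnight culture of NKT or resident memory T cells, consider injecting an ARTC2-blocking nanobody 30 minutes before harvest, because NAD released during preparation kills these cells on rewarming.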